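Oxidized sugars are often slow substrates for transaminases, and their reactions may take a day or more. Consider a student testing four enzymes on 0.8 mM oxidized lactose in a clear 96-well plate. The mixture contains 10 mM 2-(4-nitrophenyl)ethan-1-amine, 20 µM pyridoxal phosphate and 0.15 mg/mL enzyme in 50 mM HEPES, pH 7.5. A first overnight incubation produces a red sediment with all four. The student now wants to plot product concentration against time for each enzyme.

Incubate the plate inverted, tightly sealed with optically clear adhesive film that stays on for the entire run. The red material then deposits on the adhesive as a transparent layer whose absorbance tracks product. Stirring up sediment in an upright plate gives an opaque suspension, with errors of unknown size and direction.

1. Seal four 200 µL replicates per enzyme, together with blanks and 0.1–1.0 mM pyruvate standard reactions, and record a baseline.
2. Shake at 600 rpm and 37 °C with the liquid resting on the film.
3. Whenever a reading is due, turn the film uppermost and average nine positions per well at 440 nm.
4. Return the plate to its inverted position. A fresh seal would remove the deposit and make all later values too low.
5. Once the standards finish reacting, at about 24 hours, fit their line and calculate product (mM) = (blank-corrected absorbance − intercept) / slope.

The response is quantitative to 1.0 mM, which covers full conversion here. Compare entire curves, because the quickest starter may finish lowest. Experience extends only to one film type and 36 hours, so test other films for leakage and linearity, and check the stability of standards in longer runs.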